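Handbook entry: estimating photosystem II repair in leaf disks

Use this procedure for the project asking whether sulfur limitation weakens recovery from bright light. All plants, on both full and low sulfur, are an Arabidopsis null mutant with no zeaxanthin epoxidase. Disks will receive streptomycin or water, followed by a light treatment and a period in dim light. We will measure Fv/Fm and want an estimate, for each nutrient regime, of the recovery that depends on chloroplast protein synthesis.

In detached leaves of ordinary Arabidopsis, pea and tobacco, streptomycin slows the epoxidation of zeaxanthin after moderate light stress and largely stops it after severe stress. Treated leaves then hold more zeaxanthin than controls, which confounds a repair estimate. That requires a working epoxidase in the controls. These plants have none, so zeaxanthin stays high in both treatments and there is no reconversion for the drug to slow by any route. The usual fluorescence comparison applies.

1. Dark-adapt the plants and cut disks from leaves of similar age. This gives both nutrient groups a comparable starting state.
2. Divide each plant's disks between treatments, with separate replicates for every time point. Pairing keeps variation among plants out of the drug comparison.
3. Infiltrate with 3 mM streptomycin or water for 1 h. The drug blocks chloroplast translation and hence repair, while the water disks undergo the same handling.
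4. Read the initial Fv/Fm, which is the baseline for judging photoinhibition.
5. Float the disks on water under 1,000 µmol photons m⁻² s⁻¹ for 30 min at 20°C. Floating keeps them hydrated during exposure.
6. Darken the first set for 5 min and read Fv/Fm. This marks the start of recovery in each treatment.
7. Move the others to 10–20 µmol photons m⁻² s⁻¹ at 20°C, since dim light supports repair while adding little damage. Read sets at 1, 2 and 4 h, each after 5 min of darkness.
8. Calculate the rise in Fv/Fm since the end of exposure, and subtract the rise in streptomycin from the rise in water. This removes the recovery that proceeds without chloroplast translation.

Report that difference as repair-dependent recovery, and compare it between full and low sulfur with the plant as the unit of replication.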